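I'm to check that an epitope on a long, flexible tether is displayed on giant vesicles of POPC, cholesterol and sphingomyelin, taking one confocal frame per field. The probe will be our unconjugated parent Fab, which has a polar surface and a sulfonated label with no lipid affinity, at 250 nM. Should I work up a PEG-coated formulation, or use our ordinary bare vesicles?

Most people would ask about bleaching, but a single frame gives it little opportunity.

What catches my attention is that a dilute probe will meet a lot of membrane that I'm treating as scenery. Weak attractions can add up over such an area. Pyranine, a very water-soluble dye, gives up its proton sluggishly inside small vesicles, probably through contact with the lipid.

With Fabs, the trouble comes from membrane-seeking groups. An aromatic conjugate can settle on bare, cholesterol-rich vesicles without any epitope, and would have me report peptide that wasn't there. That is what a PEG coat prevents. But my probe is the polar parent, and its label doesn't seek lipid either, so the group that drives this binding is missing. A coat would cost me a titration and have nothing to correct. I'll use the ordinary bare vesicles.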